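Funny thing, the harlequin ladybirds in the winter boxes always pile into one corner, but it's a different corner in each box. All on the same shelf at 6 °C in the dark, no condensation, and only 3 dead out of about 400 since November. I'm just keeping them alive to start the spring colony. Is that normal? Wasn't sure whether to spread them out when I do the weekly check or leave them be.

Yes, that's normal, and I'd leave them be. Harlequins naturally overwinter in tight clusters and like to wedge themselves into corners. Once a few settle, the others join them through contact and chemical cues, so which corner wins is largely chance. A different corner in each box also suggests there's no shared draught or light leak pushing them one way. Three deaths in about 400 is excellent survival.

Spreading them out would only rouse them and use up fat they need for spring, and they'd pile up again anyway. Keep the weekly check short and the boxes cold, pick out any dead or mouldy ones you can reach without breaking up the cluster, and carry on with whatever you're doing about moisture. They don't need feeding at 6 °C. Deaths may creep up towards the end of winter as reserves run down, and a clear rise would be your cue to bring them out early.

When you want to start the colony, give them a day or two at about 15 °C, then move them to 20 to 25 °C with 16 hours of light, water and plenty of aphids or Ephestia eggs. Expect eggs in roughly one to two weeks, and move the clutches out daily, because the adults will eat them.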